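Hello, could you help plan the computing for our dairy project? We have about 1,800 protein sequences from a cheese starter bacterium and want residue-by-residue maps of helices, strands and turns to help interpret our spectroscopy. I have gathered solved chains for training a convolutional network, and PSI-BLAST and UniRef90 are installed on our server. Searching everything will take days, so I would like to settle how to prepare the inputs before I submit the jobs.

The usual first attempt would be a three-round search, with only the last matrix kept and squeezed through a sigmoid. I would stop at two rounds and keep both matrices. Longer searches draw in faraway relatives that may share a fold while differing in its local details, and that is probably why late profiles can predict secondary structure less well. You stand to gain one or two percentage points while doing less searching. Here is my plan.

1. Submit full-length sequences, for both the training set and your bacterium, with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round` and a filename for `-out_ascii_pssm`. You need the last-round flag to get a matrix reflecting the second round's hits.
2. Set the hit limit in the thousands, since the top few matches are often too alike to tell you much. Start with an inclusion E-value of 0.001, treating it as a convention.
3. Before filling the queue, run a handful of proteins and make sure each leaves two matrices. Have your script copy the first when a search converges early.
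4. For every residue, place the twenty log-odds from round 1 beside the twenty from round 2 and add the one-hot encoding. Take care not to read the percentage columns. Skip the sigmoid, which hides differences among strong scores, although I would expect only a slight benefit from that change.
5. Train versions with round 1, round 2 and both, then compare raw and sigmoid scaling. Groups have had mixed outcomes with these choices, so trust your own validation set. Repeat with several seeds and bootstrap by chain before believing a small difference. Should many chains return few hits, append round 3 for a subset and see whether it helps.
6. Freeze your choices and evaluate once on reserved chains with less than 25% identity to anything used in training or validation. Report that figure, as a much-used validation set can flatter you by a few points.

If you later move to a smaller database or another kind of network, repeat step 5.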